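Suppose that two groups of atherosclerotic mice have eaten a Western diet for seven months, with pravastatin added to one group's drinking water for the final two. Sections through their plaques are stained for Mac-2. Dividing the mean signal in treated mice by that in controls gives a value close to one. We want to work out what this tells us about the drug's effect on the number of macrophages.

Begin with how the signal arises. A plaque contains N macrophages, of which a fraction f carry galectin-3, the Mac-2 antigen. If each labelled cell contributes an area a, the stained area is S ≈ a × f × N.

Assuming that a is similar in treated (t) and control (c) mice,

St/Sc ≈ (ft/fc) × (Nt/Nc),

and therefore

Nt/Nc ≈ (St/Sc) × (fc/ft).

Reading staining as abundance thus assumes that ft equals fc. Yet f drops with plaque progression and climbs with statin treatment. If, hypothetically, fc were 0.3 and ft were 0.6, identical staining would mean half as many macrophages.

One measurement cannot determine two unknowns, so we must measure the total independently, using CD68. We obtain each animal's f by staining CD68, galectin-3 and nuclei together, counting whole plaques in three to five sections, and taking double-positive cells over all CD68-positive cells. We then report both quantities.

Because cell areas vary, the final equation serves only as a consistency check on CD68. Because f may depend on antibody, threshold and arterial site, published values cannot replace our own.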